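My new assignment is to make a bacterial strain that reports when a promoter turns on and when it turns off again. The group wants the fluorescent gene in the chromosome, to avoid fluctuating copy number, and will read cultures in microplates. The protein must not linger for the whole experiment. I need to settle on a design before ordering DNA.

The usual first move is to take whichever degradation tag clears fastest on plasmids, meaning AAV or LVA. In one Salmonella strain, though, those tags erase the plate reader signal of a single copy, even when strongly expressed. I could mistake an active promoter for a silent one.

The gentler ASV tag on mNeonGreen remains visible there, with roughly an hour's half-life. Labs do not all agree, and my organism may differ, so I will order untagged, ASV and AAV versions to read beside nonfluorescent cells at our locus. ASV is my default.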